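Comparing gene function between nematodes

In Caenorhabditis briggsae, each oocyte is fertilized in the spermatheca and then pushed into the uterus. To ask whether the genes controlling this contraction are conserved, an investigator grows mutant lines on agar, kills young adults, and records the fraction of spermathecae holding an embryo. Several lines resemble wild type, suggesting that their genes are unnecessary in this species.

That conclusion requires live imaging. Worms that crawled until killed can show normal occupancy even when most of their transits would fail under immobilization. Body movement may help empty a weak spermatheca, so counting more animals is no remedy. Advance lines with high occupancy, but before dismissing the others, immobilize young adults and film the first ovulation until exit or for 30 minutes. Compare failures and timings with identically mounted wild type, which should almost always succeed. The precedent in C. elegans is slender and its mechanism untested, so report any such defect as occurring under immobilization.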